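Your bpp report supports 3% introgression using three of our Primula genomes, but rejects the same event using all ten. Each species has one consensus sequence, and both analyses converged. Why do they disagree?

With one sequence per species, bpp's verdict on a few percent of introgression can flip with the species included and the other gene flow modelled. The cause is uncertain, but consensus sequences that blend haplotypes and poorly estimated population sizes may contribute. Convergence does not show that either model is right.

The trio could also be crediting gene flow from an omitted relative to the wrong donor, or requiring ten species may have left fewer or more conserved loci.

I would first rerun the trio on exactly the ten-species loci, with matching priors. If the signal vanishes, locus selection or priors explain it. If it persists, add relatives one at a time, test alternative donors, and fit intermediate and full sets with and without major gene flow elsewhere. Check the donor's and recipient's theta intervals too.

If verdicts still conflict, report the event as unresolved, even if several trios agree. An interval that includes 3% does not exclude it. Diploid genotypes, ideally phased, and more recipient individuals may help.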